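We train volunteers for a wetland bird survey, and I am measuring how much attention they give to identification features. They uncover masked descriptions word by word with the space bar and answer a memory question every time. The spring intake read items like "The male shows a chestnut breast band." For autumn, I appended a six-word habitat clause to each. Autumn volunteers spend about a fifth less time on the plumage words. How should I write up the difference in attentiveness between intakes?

Your autumn descriptions are nearly twice as long. With this kind of display, extra words can take roughly a quarter off the time spent on earlier, untouched words, even with a memory test on every trial. Equally attentive intakes could therefore produce your result.

Report that intake and sentence length changed together. To compare volunteers, give both intakes the same fresh descriptions and analyze log times on the plumage words. The length effect has only limited evidence behind it, so check its size by randomly assigning volunteers to descriptions with or without the habitat clause.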